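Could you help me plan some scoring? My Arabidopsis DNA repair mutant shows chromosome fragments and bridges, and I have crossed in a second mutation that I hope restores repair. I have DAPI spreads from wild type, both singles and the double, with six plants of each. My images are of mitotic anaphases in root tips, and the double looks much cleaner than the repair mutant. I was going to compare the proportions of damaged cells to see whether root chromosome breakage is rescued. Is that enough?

A broken chromatid can look whole while it remains joined to its sister, probably because cohesion holds the pieces in place. This matters in meiosis I, where intact-looking univalents can give a false impression of rescue. For something like a *dmc1* double mutant, you would judge repair at anaphase II or later and check seed set against *dmc1* alone.

Your cells are in mitotic anaphase, so their sisters have already separated and loose pieces are free to show. Your planned comparison is the right one, and I would do it as follows.

1. Code the slides so that you score without knowing the genotype. Use roots of the same age, grown and fixed under the same conditions.
2. Select well-spread anaphases with two clearly separated chromosome groups. Apply the same rule to every slide, and decide on inclusion before looking for damage.
3. Score a similar number of cells from each plant, using several roots if necessary. Collect more if damaged cells are uncommon.
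4. Record fragments and bridges separately, including how many each cell contains. Severity can reveal partial improvement that a simple damaged-or-normal score misses.
5. For each plant, divide anaphases with fragments by anaphases scored, and do the same for bridges.
6. Compare the double with both singles and wild type. Treat the six plants as your replicates, and report the differences with confidence intervals.

If the double falls to the level of the second single mutant, and that level is near wild type, report that root chromosome breakage is rescued. An intermediate level means partial rescue. As with any suppressor, fewer fragments could reflect either better repair or fewer initial lesions, so word the mechanism accordingly.

You do not need a later stage or seed counts to answer this question. Go ahead with the images you have.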